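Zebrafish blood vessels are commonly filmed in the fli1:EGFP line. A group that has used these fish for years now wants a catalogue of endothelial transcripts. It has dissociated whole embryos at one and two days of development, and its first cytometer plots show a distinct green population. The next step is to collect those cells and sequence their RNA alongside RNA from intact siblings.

A line chosen for filming must be validated again for sorting. The eye picks out vessels by their form, whereas the instrument accepts anything sufficiently green. This line also labels pharyngeal arch mesenchyme and some blood cells, whose transcripts would enter the catalogue as endothelial.

Correcting for one familiar extra site is seldom enough. In flies, the tracheal btl enhancer is known to mark midline, yet it also labels amnioserosa, lateral ectoderm and endoderm, so midline subtraction still leaves a mixture. The first and fourth steps below matter most.

1. Survey the exact line at both ages. Image entire embryos with gain high enough to saturate the vessels, and record every labelled tissue.
2. Collect pilot samples through loose, intermediate and strict gates.
3. Measure sorted-to-embryo ratios by qPCR. Include kdrl for endothelium, dlx2a for arch mesenchyme, markers for blood and every other labelled site, and a marker for a tissue that stayed dark.
4. Read the ratios together. An exclusive marker rises by about p/f, where p and f are its tissue's RNA shares in the sort and the embryo. If f were 0.05, the ceiling would be twentyfold. Expression elsewhere lowers the ratio, so kdrl alone cannot give purity. Persistence of the dark tissue's marker suggests carryover, which stricter gating may reduce. If dlx2a rises as strongly as kdrl, choose another enhancer or require two labels that coincide only in vessels, then repeat the validation.
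5. After sequencing, group genes in bins of 0.5 log2 signal. Count those annotated by in situ hybridisation as vascular, ubiquitous, elsewhere or undetected, allowing that staining misses some transcripts.
6. If enrichment remains modest, call the cells EGFP-positive and stain candidates before assigning them to vessels.

The degree of mixing cannot be borrowed from another reporter. Only the pilot shows how serious it is in these fish.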